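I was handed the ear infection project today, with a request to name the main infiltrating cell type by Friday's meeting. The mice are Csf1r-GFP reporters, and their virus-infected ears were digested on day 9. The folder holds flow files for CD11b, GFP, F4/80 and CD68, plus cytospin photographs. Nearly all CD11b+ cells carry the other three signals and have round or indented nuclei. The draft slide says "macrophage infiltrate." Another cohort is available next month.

Data like these arise whenever a cell activates the Csf1r transgene, makes F4/80 and CD68, and has an unsegmented nucleus. Macrophages do that, but so can Ly6C+Ly6G+ cells in infected skin, and those probably do not descend from monocytes. My four observations would agree whichever population filled the ear.

Does day 9 help? I am tempted to think that anything Ly6G+ would have come and gone. However, these cells can be scarce initially, climb from around day five and dominate after the first week. I could be misnaming the largest population.

What I need most is a Ly6G against Ly6C plot, and the old files cannot supply it. For the next cohort, I will do the following.

1. I will add Ly6C and Ly6G clone 1A8. Our Gr-1 antibody sees both, so it will not do.
2. I will harvest on days 3, 5, 9 and 12 to catch any switch.
3. I will gate CD11b+ singlets, since doublets could fake a mixed phenotype, and remove CD19+, CD90+ and NK1.1+ cells.
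4. I will split Ly6C+Ly6G− from Ly6C+Ly6G+ cells, then assess GFP, F4/80 and CD68 in each against fluorescence-minus-one controls.
5. I will take 100% minus the Ly6G+ percentage as my maximum monocyte/macrophage share, remembering that dendritic cells and eosinophils may remain.
6. I will check ambiguous cells in separate CX3CR1-GFP mice, since two GFP reporters cannot be distinguished. Surface CD115 is no substitute, as it can be undetectable in these digests.

The full phenotype rests on one viral model, so ours may differ. If most cells prove Ly6G−, I can write "predominantly monocytes/macrophages." Otherwise I will name them by their markers, without assuming they are classical neutrophils.

Friday's slide will read "CD11b+ myeloid cells expressing the Csf1r reporter, F4/80 and CD68, with mononuclear morphology."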